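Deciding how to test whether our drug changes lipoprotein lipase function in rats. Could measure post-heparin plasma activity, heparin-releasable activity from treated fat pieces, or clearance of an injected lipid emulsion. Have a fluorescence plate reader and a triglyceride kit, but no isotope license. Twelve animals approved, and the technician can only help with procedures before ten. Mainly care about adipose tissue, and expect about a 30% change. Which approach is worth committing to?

I'd commit to heparin-releasable activity from fat pieces. It is specific to adipose, and each rat supplies both vehicle and drug samples, giving you twelve paired comparisons. Six rats per group could easily miss a 30% change. Post-heparin plasma also includes muscle LPL and hepatic lipase, while emulsion clearance reflects several tissues and needs serial bleeds.

1. Use two rats to establish the assay, leaving ten for the comparison. Collect at a fixed time, say nine, from fed animals, and record hours since lights-on. That suits your technician, and adipose LPL is high after overnight feeding and falls with fasting.
2. Cut one depot, such as epididymal fat, into 5 to 10 mg pieces in warm medium. Distribute about 50 to 100 mg per well, in triplicate per condition.
3. Incubate with drug or vehicle at 37°C in medium with 1% BSA. Start with four to six hours, or overnight if you expect a slow transcriptional effect, keeping insulin constant.
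4. Rinse, then release LPL with about 10 U/mL heparin for 45 minutes at 37°C. Chill the eluate and assay promptly, since the enzyme is unstable.
5. Use a fluorogenic LPL substrate and read initial rates. In the pilot, confirm linearity with time and eluate volume, and include a no-heparin control. Activity should be largely suppressed by 1 M NaCl, which helps distinguish LPL from other esterases.
6. Normalize to tissue weight, average wells within each rat, and run a paired test on log activity.

Spike the drug into some control eluate too, to reveal direct inhibition or fluorescence interference. If the fluorescent assay disappoints, use a triglyceride emulsion with serum as an apoC-II source and measure released fatty acids with a NEFA kit. Your triglyceride kit probably detects glycerol, which makes it unsuitable here.

If your drug acts through angiotensin II signaling, collect about six hours after lights-on. Lights on at 03:00, with two weeks' acclimatization, keeps your nine o'clock slot. Even in fed rats, angiotensin II can fail to lower LPL mRNA in perirenal fat taken at lights-on, probably because its relay, phospholipase C β4, is low then. This may not hold for other drugs or depots, but try the later timing before trusting a negative result.

If the drug needs metabolic activation or acts through another organ, dose in vivo and run the same release assay on fresh fat, accepting the lower power. Save plasma for triglycerides in that case.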